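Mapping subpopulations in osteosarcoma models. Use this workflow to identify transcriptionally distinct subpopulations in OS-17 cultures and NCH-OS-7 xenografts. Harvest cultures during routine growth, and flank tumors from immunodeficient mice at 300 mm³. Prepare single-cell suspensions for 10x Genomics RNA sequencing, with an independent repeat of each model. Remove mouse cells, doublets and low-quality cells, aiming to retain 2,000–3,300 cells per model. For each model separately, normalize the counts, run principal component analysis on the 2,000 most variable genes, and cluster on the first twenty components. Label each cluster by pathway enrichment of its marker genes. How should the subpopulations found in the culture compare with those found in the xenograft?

Let's start with what will drive the principal components. In a growing culture, every cell sees much the same medium and oxygen, but cells are spread around the cell cycle. Hundreds of genes, including TOP2A, MKI67 and the histones, swing together with phase, and we will select many as variable genes. For this to be harmless, other programs would have to be comparably strong, which is unlikely in a uniform flask. Nothing in our workflow removes phase, and the repeat will simply reproduce it.

Would that cancel in the comparison? Probably not, because a 300 mm³ tumor should have more noncycling cells, along with gradients of oxygen and nutrients. Phase will therefore shape the two cluster maps to different degrees. We are also changing the tumor of origin along with the environment, so we cannot assign any remaining difference to growth in a mouse.

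As written, we should expect culture clusters that largely represent G1, S and G2/M, with labels such as E2F targets and G2/M checkpoint. The xenograft will probably show similar proliferative clusters alongside hypoxic or matrix-producing states. The matches would mostly reflect shared cycling, and the culture's apparent simplicity could hide real subpopulations. We should score S and G2/M activity, regress those scores out in both models and recluster, keeping the uncorrected version because quiescence may be meaningful. Then we can compare the programs that persist across repeats, adding OS-17 xenografts if we want to isolate the effect of environment.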